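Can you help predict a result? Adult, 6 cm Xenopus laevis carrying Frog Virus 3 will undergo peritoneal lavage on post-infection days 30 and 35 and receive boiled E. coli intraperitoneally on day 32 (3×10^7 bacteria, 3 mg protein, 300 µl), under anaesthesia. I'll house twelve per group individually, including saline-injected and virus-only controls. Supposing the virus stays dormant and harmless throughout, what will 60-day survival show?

If the virus does no harm, any deaths would have to come from the procedures or ordinary husbandry, so the question is whether the handling is harsh enough to kill. A 6 cm Xenopus weighs roughly 20 to 30 g, making 300 µl only about 1 to 1.5% of its body mass. Boiled E. coli cannot establish an infection, and frogs are far less sensitive to endotoxin than most mammals, so the expected effect is a passing peritoneal inflammation with recruitment of leukocytes.

Adults also tolerate properly performed anaesthesia and lavage well, and yours have two to three days to recover between procedures. Individual housing removes competition and limits the spread of incidental infections. An isolated handling loss is possible, but the saline group shares that risk, and one death among twelve would not establish a treatment effect.

Expect essentially flat, overlapping survival curves, with all or nearly all twelve frogs alive at day 60 in the E. coli, saline and virus-only groups alike.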